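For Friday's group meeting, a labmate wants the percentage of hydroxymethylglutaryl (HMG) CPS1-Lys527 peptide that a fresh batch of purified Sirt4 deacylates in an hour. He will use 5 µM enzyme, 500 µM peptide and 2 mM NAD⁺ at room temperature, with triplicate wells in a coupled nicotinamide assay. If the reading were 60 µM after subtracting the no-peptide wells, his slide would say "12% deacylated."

That slide would claim two to three times the conversion that mass spectrometry measures for this enzyme and peptide. A nicotinamide reading of 60 µM would correspond to roughly 20 to 30 µM product by MS, or 4 to 6%. Triplicates will only reproduce the discrepancy, and the no-peptide wells miss it because it depends on the HMG modification.

He should take samples from matched reactions at 0 and 60 minutes, mix each with one volume of 0.5% trifluoroacetic acid, and analyze them by LC-MS. Standard curves for both substrate and product are essential, since a difference in ionization could make MS read low. After correcting for the quench dilution, he should check that the fall in substrate equals the rise in product. Acetyl-CPS1 belongs in both assays as a control, because its nicotinamide release and deacetylation agree.

The number for Friday is 100 × calibrated product concentration / 500 µM. He should book the LC-MS and show the plate result separately as nicotinamide released.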